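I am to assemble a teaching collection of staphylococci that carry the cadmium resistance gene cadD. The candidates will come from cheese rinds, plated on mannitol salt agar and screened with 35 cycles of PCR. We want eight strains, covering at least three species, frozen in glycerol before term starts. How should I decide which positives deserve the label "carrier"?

My instinct is to restreak, repeat the PCR and sequence the band. But all my evidence would then pass through one very sensitive detection step. When checks have a step in common, anything that misleads it misleads them all, and I grow more confident without learning more.

Phage genome mapping has this trouble. In Ion Torrent data, a stack of read edges and a change in coverage can agree on an end that lies short of the real one. Nobody knows why sequence is missed, but both clues come from one library.

My common step is amplification, which needs only a little template from the rind community. Sanger sequencing would faithfully identify that template, and I could end up freezing noncarriers. Nor can I count on restreaking: traces a thousand to millions of times below carrier levels can remain detectable after five single-colony passages.

So a repeatable, sequence-verified band won't earn the label. I'll extract DNA from early purified cultures and run replicate qPCRs for cadD and single-copy tuf, alongside a verified carrier, a noncarrier and an extraction blank. After correcting for efficiency, I'll shortlist isolates with roughly one or more copies per genome, then look for the gene in the genome sequences of the final eight.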